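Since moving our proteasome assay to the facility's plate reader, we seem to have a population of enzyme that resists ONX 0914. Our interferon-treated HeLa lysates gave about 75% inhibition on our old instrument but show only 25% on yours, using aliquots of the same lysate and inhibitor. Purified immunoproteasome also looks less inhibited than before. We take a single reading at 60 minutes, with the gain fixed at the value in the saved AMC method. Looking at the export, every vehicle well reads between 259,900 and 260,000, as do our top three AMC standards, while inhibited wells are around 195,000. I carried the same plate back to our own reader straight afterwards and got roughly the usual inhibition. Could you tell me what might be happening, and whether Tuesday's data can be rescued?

The facility reader's detector is almost certainly saturating at that gain. Your vehicle wells and three different AMC standards all stop at about 260,000, which is the ceiling, and the same plate gave the usual answer on your reader. There's no reason to suspect resistant enzyme.

Clipping the vehicle signal makes inhibition look smaller. Dividing 195,000 by 260,000 gives your apparent 25% inhibition, whereas a true 75% would put the vehicle wells near 780,000, ignoring background. The same effect would explain the purified immunoproteasome.

Tuesday's facility export can't be corrected by itself, because the values above the ceiling were never recorded, and extrapolating the standard curve won't recover them. If you saved the reading from your own instrument, use that for the whole plate. The extra incubation matters little for percent inhibition provided the reaction was still linear and the standards show that reading was in range. Just record the actual read time. Facility wells within the linear part of the standard curve still give valid AMC amounts, but have no usable vehicle reference, and even 195,000 may be slightly compressed. If you didn't save the second reading, repeat the assay from your aliquots, since an unstopped plate will have kept reacting.

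For the next run, lower the gain using a well containing as much AMC as you expect in your brightest sample at 60 minutes, aiming for about 70% of full scale. Avoid automatic adjustment on a freshly started reaction, because the signal will outgrow it. Check that the whole standard series is linear, then save that gain under your own method name and keep it fixed across plates. If even low gain saturates, use less lysate or read earlier.

I'd also read every two minutes and compare slopes, so the early points remain usable if a well later hits the ceiling. One plate with standards, vehicle and ONX 0914 should confirm that you're back to about 75%.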